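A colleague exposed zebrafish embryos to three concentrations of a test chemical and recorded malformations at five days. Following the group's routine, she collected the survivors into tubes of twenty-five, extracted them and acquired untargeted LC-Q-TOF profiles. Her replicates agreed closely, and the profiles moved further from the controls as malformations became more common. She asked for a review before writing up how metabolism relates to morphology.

A single larva of this age can supply as many quality-filtered features as ten on a sensitive Q-TOF. Her large samples may therefore have bought no coverage, and they broke the link between each animal and its profile. The trend could mean that all larvae changed more, or that each tube held more badly affected ones. Close agreement cannot settle this, because averaging makes tubes alike.

She should repeat the exposure in individual wells, with about 16 embryos per concentration and same-clutch vehicle controls. Each survivor should be scored, frozen separately, freeze-dried and bead-milled in 500 µL of 80% isopropanol. She should analyze 8–12 centrifuged extracts per condition, covering normal and malformed animals, and pool spare controls solely for quality control. Marking phenotypes on a principal component plot will show which animals drive the trend, though not what causes it.

Equal coverage has not held in every laboratory. Before committing, she should compare filtered features from one, two and ten larvae, returning to pools only if singles clearly miss what she needs.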